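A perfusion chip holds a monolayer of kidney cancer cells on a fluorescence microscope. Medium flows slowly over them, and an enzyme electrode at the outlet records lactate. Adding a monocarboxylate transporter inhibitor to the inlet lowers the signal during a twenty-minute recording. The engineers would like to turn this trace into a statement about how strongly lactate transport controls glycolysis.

The trace arises from efflux, which equals flow rate times the outlet-minus-inlet lactate concentration once the chamber has flushed. With permeability P,

J = P([H⁺]in[lactate]in − [H⁺]out[lactate]out).

Halving P initially halves J. Production then exceeds export, so lactate accumulates. If the external term is negligible and intracellular pH (pHi) holds, doubling internal lactate restores J. A lasting decline therefore requires production to slow, and either lactate or acidity can slow it. Since a 0.1-unit pHi fall can remove roughly 20% of flux, three measurements are needed.

First, record J for about 16 hours. Second, image pHi with calibrated cSNARF1, buffering the perfusate strongly. Third, load 30 mM lactate for five minutes and wash it out rapidly, with drug throughout. Then

P = β × (initial dpHi/dt)/([H⁺]in[lactate]in),

where β is separately measured intrinsic buffering capacity and [lactate]in = 30 mM × 10^(pHi − loading pH).

Unchanged J at lower P indicates compensation, whereas proportional decline at constant pHi supports export limitation. Check which applies, because laboratories disagree: pancreatic lines can compensate, breast and osteosarcoma lines may stay suppressed, and mouse T cells tolerate lactate poorly.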